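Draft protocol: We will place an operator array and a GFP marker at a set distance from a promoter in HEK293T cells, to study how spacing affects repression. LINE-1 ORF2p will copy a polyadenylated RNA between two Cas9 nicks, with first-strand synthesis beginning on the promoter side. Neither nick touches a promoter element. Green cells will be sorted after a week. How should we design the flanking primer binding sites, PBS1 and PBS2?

Comments: Damage to the promoter from nicking is the natural worry, but your nick positions avoid its elements.

The distance you care about depends on where copying begins. Complementarity is an unreliable guarantee of that if the copier is attracted to a competing sequence and can extend a bad match.

With ORF2p, the competitor is probably the poly(A) tail. Initiation there would add tens of bases on the promoter side, so some green cells would report on the wrong spacing.

Avoid borrowing prime editing lengths. At 13 nt, the first-strand junction can be only about 50% clean, although its partner exceeds 95%.

1. Make both sites about 30 nt. Expect roughly 80% clean at PBS1 with similar yield, allowing for sparse evidence and differences between loci. Avoid 50 nt, which depresses yield.
2. Sequence each junction in independent experiments, with windows that retain insertions and 40–80 bp deletions.
3. If tail-derived insertions dominate, try a somewhat longer PBS1. For other persistent errors, try new guides.
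4. Recheck both ends after any change, and confirm the array with spanning long reads.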